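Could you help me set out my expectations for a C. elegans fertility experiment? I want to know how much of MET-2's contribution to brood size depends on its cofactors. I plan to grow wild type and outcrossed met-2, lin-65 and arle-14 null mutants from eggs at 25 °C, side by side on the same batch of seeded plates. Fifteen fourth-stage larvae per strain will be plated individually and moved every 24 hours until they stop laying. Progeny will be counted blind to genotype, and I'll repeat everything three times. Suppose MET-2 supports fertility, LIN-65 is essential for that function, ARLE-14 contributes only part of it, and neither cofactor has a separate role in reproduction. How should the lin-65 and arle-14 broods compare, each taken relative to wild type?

Your assumptions make the met-2 null the reference for losing the whole pathway. If LIN-65 is essential for MET-2's fertility function and has no other reproductive role, removing it should cost as much as removing MET-2. Removing ARLE-14 leaves some of that function intact and should cost less.

One thing that could disturb this is the animals' history. Maternal MET-2 can buffer first-generation homozygotes, and fertility defects in chromatin mutants can worsen over generations at 25 °C. To reverse the order, though, the strains would need substantially different histories, such as one coming from heterozygous mothers and another from a long-warmed stock. With homozygous stocks kept at the same permissive temperature and shifted together as eggs, this should mainly affect the size of the defects.

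Another possibility is that heat causes so much larval arrest or sterility that you either select unusually healthy fourth-stage larvae or find every mutant near zero. That would have to be severe to hide the intermediate phenotype, and a single generation at 25 °C is more likely to leave reduced but countable broods. Keep sterile adults in the data as zeros. Your daily transfers until laying ends already prevent slow reproduction from being mistaken for a small brood.

Expect lin-65 to have the smaller brood relative to wild type, about equal to met-2, with arle-14 between those two and wild type. As a purely illustrative example, if met-2 gives 40% of the wild-type brood, lin-65 should also give about 40%, while arle-14 might give 70%. The fraction of MET-2's contribution that depends on each cofactor is (wild type minus cofactor mutant) divided by (wild type minus met-2). That should be near one for LIN-65 and between zero and one for ARLE-14, or one half in this example.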